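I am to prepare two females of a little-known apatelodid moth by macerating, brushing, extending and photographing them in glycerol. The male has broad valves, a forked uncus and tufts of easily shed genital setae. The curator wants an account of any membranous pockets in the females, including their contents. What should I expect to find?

Anything lying free would have to survive all my handling to be counted. Fragile associations break during processing while sturdy ones remain to reassure me. A yeast protein seen in stress granules can be missing once they are isolated, probably lost as the cells are broken, although standard markers stay.

So I might get perfect sclerites and misleadingly empty pockets. Limited evidence from Mimallonidae shows that extension can expel most of the apparently male-derived setae in a female's pouches. For this family, that is only my suspicion.

To check, I'll photograph the retracted terminalia from above and below before brushing or flushing, then extend slowly and repeat both views. Whatever comes out goes into microvials, one per side, for comparison with the male's tufts.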